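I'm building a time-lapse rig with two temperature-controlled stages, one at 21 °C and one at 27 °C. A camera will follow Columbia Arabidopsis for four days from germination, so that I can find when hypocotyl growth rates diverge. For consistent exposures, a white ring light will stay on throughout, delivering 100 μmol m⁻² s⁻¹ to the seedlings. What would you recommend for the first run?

Your camera lamp is also a growth treatment. Left on at that brightness, it cuts the warm response of newly germinated seedlings to roughly a fifth over control length, chiefly via the blue-light sensor CRY1. Your curves would end close together however often you photographed them. At 10 μmol m⁻² s⁻¹, warm hypocotyls reach about two and a half times control length. Since spectra vary, try both intensities on both stages, recording millimeters and percentages. Unless the bright run separates strongly, set the ring to 10 and lengthen the exposure.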